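A gene delivery vector is meant to carry a gene into cells, and its titre tells you how much to add. Vectors coated with the BaEV envelope protein can use two receptors, but titres from ordinary human cells mostly reflect the better one. Cells carrying only the other admit far less than predicted.

So a conversion from dose to effect carries with it the properties of whatever it was measured on. Now try a problem from meiosis.

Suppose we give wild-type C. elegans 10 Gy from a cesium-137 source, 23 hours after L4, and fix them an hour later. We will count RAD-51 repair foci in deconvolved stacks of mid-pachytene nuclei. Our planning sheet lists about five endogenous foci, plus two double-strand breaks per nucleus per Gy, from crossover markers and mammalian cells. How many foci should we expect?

Before you say 25, ask where that two came from. It was obtained with other readouts, partly in other organisms, and an imported rate predicts that your material will behave like its source. The break yield is our titre, mammalian cells and crossovers are our ordinary cells, and worm foci are the target nobody calibrated. If the rate is too generous, you may throw away good slides as failed staining.

The analogy can't give you the size of the error. Direct counts indicate that these nuclei can gain only about 0.7 foci per Gy, a third of the prediction, for unknown reasons. Expect about 12 in total. For 25, start near 30 Gy, and don't overshoot generously, because at 60 Gy or more foci lose their usual bias toward chromosome arms. Laboratories report mixed results, so count six gonads or more at each of 0, 10, 20, 30 and 45 Gy, and read your dose off that curve.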